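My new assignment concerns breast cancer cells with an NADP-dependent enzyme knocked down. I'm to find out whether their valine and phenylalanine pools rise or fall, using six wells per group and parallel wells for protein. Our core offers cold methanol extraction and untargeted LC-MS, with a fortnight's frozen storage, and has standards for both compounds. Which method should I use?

A redox knockdown and a freezer queue sound familiar. Samples that react while waiting can mislead, which is probably why untargeted panels can get an NADP change backwards despite matched controls. Were I reporting that pool, I'd consult related metabolites and remeasure fresh cells with a targeted assay that preserves both forms.

However, the trouble needs an analyte that changes under those conditions. NADP is only my enzyme's cofactor. I'm measuring two sturdy amino acids, which keep well in a frozen, deproteinised extract.

I'll use the core's ordinary extraction and panel, identify the peaks against its standards, normalise to protein, and report the changes.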